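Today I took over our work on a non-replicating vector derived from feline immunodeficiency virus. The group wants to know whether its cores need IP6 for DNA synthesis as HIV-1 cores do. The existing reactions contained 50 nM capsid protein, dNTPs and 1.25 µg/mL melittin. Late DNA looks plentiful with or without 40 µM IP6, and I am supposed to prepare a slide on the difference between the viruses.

A slide saying that feline cores don't need IP6 could mistake gentle permeabilization for a species difference. Even HIV-1 can make late DNA unsupplemented when melittin is below about 2.5 µg/mL at this input. Nucleotides get in, but remaining envelope may still support the core. That explanation is unproven, and I can't assume the same cutoff for our vector.

I'll first confirm that the signal disappears without dNTPs, to rule out leftover plasmid. Then I'll hold particles and buffer constant and test 0, 1, 2.5, 5, 10 and 20 µg/mL melittin, each with and without IP6, reading early and late DNA. My deciding number is late copies with IP6 divided by late copies without, which becomes a lower bound if the latter reach background.

If raising melittin selectively removes the unsupplemented signal, I'll adopt a dose where the ratio levels off high and supplemented synthesis remains strong, perhaps 10 µg/mL. If both reactions stay productive throughout, a real difference between the viruses becomes more credible. The slide will have to wait.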